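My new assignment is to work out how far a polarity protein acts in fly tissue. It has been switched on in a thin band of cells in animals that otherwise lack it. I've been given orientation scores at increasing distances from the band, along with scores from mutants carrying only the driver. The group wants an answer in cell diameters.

The natural first move is to find the last position where the groups differ. But faraway cells can shift even when signalling is impossible, so I could overshoot. I need the same transgene driven in animals missing the protein's binding partner, plus their own driver-only baseline, since different mutants start differently. At each distance I'll take (experiment − its baseline) − (partnerless control − its baseline), with an interval across animals. I'll count outward only while a clear excess remains in the expected direction, and note that this assumes both mutants share similar side effects.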